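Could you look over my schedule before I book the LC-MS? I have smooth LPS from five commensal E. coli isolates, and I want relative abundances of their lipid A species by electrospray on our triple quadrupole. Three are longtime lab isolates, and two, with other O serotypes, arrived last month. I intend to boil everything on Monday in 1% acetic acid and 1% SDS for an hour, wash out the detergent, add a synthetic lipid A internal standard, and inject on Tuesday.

Move the booking back two days and find out whether the newcomers actually release their lipid A. A recipe that suits three isolates can fail on a fourth, which might need around fourfold more acid, detergent and time. Your transitions monitor only free lipid A, and a standard added afterward cannot correct for material that never came off.

On Monday, boil a little of each new LPS beside one you know cleaves. Silver-stain an SDS-PAGE gel carrying matched boiled and unboiled portions, plus unboiled material diluted tenfold. A leftover ladder weaker than the dilution indicates about 90% release or more.

For any isolate that misses this mark, run a four-hour time course at 100°C in 2% acid and 2% SDS, with hourly samples. Go to 4% of each only if needed. Prepare your injections using the lightest treatment that clears the ladder.

Where you changed the recipe, also heat an independent LPS batch in 1 M acetic acid at 100°C for 1.5 to 4 hours, and check that the abundance profiles agree. Serotype alone predicts little, so let the gel decide.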